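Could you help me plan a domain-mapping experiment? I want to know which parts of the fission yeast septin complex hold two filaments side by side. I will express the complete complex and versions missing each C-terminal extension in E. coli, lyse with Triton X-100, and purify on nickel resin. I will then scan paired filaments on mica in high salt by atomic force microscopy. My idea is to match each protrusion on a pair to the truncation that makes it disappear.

A truncation takes away a domain together with everything stuck to it, so a missing protrusion could have been either one.

This matters for septins. At least one yeast complex made in E. coli shows dots roughly 32 nm apart on mica in 750 mM KCl, even after detergent lysis and high-salt washes. They disappear when either of two partner subunits loses its extension. They sometimes merge and are probably bacterial lipid, although coiled coils or leftover detergent remain possible. That is reason to check your complex.

1. Map the protrusions, recording each as dependent on the relevant extension. Note their positions, since the known dots sit on the outer faces of pairs.
2. Extract equal amounts of a construct with protrusions and one without, using chloroform and methanol. This supplies the chemical evidence that further truncations cannot.
3. Estimate from their size and number how much lipid the protrusions would hold. Spike another sample with that much or less and extract it too. Without this control, an empty lane could just mean an insensitive assay.
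4. Separate the extracts by thin-layer chromatography beside a buffer blank, phospholipid standards and Triton X-100.
5. If lipid or detergent appears, it came through purification. More in the decorated construct suggests that it forms the protrusions, without settling the matter. Try washing the resin-bound protein with CHAPS, dialysing the detergent away, and scanning with and without added lipid. This cleanup has not been validated, so check that the complex survives, for example by gel filtration. Protrusions that go with washing and come back with lipid point to bound lipid.
6. If neither appears and the spike is visible, favour protein and omit the wash.

Reserve protein for extraction from your first preparations, and run the plate before you label any protrusion as a bridging domain.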